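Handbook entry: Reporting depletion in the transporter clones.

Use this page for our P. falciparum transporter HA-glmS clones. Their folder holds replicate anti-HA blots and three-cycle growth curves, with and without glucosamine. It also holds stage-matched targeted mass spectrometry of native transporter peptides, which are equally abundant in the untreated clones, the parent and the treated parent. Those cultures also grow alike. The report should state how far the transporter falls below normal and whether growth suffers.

1. Take each untreated clone as the reference for its treated partner. That choice misleads when cassette insertion has raised or lowered expression, which anti-HA cannot reveal because the parent lacks the epitope. Here the peptide measurements already place the untreated clones at the parental level, so no baseline correction is needed.

2. Divide each HA band by its loading control, using exposures within the linear range. Uneven loading or saturation would distort the apparent drop.

3. Calculate r = treated / untreated for samples at the same stage. Report 100 × (1 − r) as the percentage depletion from normal, with uncertainty across biological replicates. Stage matching keeps a developmental delay from passing for protein loss.

4. Compare treated and untreated growth within each clone over all three cycles, because a defect can lag behind depletion. The parent's indifference to glucosamine supports attributing any defect to the knockdown.

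5. If growth holds up, write that the measured depletion was tolerated. The remaining transporter may be sufficient, so this does not establish that the gene is dispensable.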